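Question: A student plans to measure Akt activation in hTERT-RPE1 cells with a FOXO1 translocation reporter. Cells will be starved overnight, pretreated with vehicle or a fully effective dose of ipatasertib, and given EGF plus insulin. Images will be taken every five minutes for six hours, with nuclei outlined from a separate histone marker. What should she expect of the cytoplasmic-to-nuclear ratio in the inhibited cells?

Model answer: Losing the nuclear outline as the reporter leaves is an obvious concern, but the histone marker takes care of it. The less certain assumption is that a sensor listens to just one enzyme throughout an abrupt change in conditions. A stimulus that activates many enzymes may temporarily bring in others capable of producing the same signal.

Ipatasertib removes Akt's contribution but leaves much of the growth factor response intact. Any export by another route would raise the ratio despite the drug. She might then wrongly infer incomplete inhibition, and overestimate early Akt activity in the vehicle cells.

This happens in starved MCF10A cells given EGF plus insulin, probably through other kinases. There the reporter becomes Akt-specific only after about an hour, and inhibited cells show a passing rise followed by a low trace. In RPE1 cells, she should suspect a similar pattern, but cannot assume its presence, size or duration.

To settle it, she should add unstimulated cells and a separate pretreatment with MK2206. For each drug and time, she should divide the population's median change from baseline by the corresponding vehicle change. A transient would appear as an early positive fraction that then decays. She can pencil in 90 to 360 minutes for scoring Akt, but should set the actual start where that fraction stays near zero for both inhibitors.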